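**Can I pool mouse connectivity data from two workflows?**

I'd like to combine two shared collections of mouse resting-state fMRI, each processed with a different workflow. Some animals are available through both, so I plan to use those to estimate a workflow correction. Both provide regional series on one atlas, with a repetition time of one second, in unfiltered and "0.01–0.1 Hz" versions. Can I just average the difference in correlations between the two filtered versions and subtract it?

**Best answer**

First establish that both were filtered, or your correction could be partly a filter effect. This mismatch exists in human ABIDE I data: NIAK's "filtered" regional series without global signal regression equal its unfiltered ones and lack the band-pass that CCS, CPAC and DPARSF applied. Whether your mouse files share the problem is something a few animals will reveal.

Within each workflow, subtract the unfiltered array from the filtered one and take the largest absolute difference. Zero means the setting had no effect. Next, plot both power spectra at 1 Hz sampling. Look for a sharp drop above 0.1 Hz, since even unfiltered fMRI is mostly slow.

If the drop appears only in the filtered files of both workflows, proceed. Otherwise, confirm across animals. Where both variants are filtered, use filtered data everywhere. Where neither is, use unfiltered data everywhere, and if you need the band, start by trying a single filter on both collections.

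Measure the workflow gap before and after matching, because a real difference can remain. Estimate your correction from the matched files.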